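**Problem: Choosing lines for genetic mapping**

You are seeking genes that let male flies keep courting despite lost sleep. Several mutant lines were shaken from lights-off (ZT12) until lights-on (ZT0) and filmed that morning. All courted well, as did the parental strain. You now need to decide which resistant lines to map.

**Action:** Postpone mapping, because these data cannot identify resistance. Even wild-type males court almost normally after that night. Deficits appear with ZT16-ZT4 and become severe with 16 hours.

Rescreen using ZT12-ZT4 at 15 seconds per minute, first confirming that your parental strain declines, since evidence across strains is lacking. For every line, include undisturbed males and males shaken over ZT20-ZT4 at 30 seconds per minute, which equalizes mechanical dose and finishing time. Pursue lines that keep courting after 16 hours, provided the parent courts much better after eight hours than after 16.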